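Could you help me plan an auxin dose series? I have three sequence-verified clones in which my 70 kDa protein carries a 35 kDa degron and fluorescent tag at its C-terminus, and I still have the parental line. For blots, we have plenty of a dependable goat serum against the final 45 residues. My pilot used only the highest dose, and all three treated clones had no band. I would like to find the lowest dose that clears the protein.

Before testing any doses, show that you can detect a band near 105 kDa in tagged cells that have never received auxin. Until then, the pilot cannot be interpreted.

Your tag is joined to the stretch used to raise the serum. Such sera can be dominated by one or two epitopes, and may lose all binding when the terminus is extended, even on a denaturing gel with all 45 residues present. A need for the free carboxyl group is a plausible, untested explanation. I cannot tell you how common this is, but it would make every dose look perfect.

Here is the order I would follow.

1. Obtain an antibody to the N-terminal or central part of the protein. One against the fluorescent tag will do for seeing the fusion, although it will miss any untagged copies.
2. Load parental lysate and each clone, with and without the top dose, on two identical gels. Probe one blot with the goat serum and the other with the new antibody.
3. Read the untreated clones first. If the goat serum gives the 105 kDa band, it is fine for the series. If only the new antibody does, switch to that, and reserve the serum for spotting native protein at 70 kDa. If both fail, stop and establish whether the fusion is expressed.
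4. Examine any lower bands. Those that move up in the clones retain the tagged end, while unshifted ones may be pieces cut away from the degron that can survive treatment.
5. Make twofold dilutions of untreated clone lysate to define the linear range and faintest detectable amount. Parental lysate cannot substitute, because it contains no fusion.
6. Run your doses for a fixed time with a vehicle control. Normalise to loading and calculate 1 − (dose signal / vehicle signal) for each.

Choose the lowest dose that reproducibly gives the depletion you need, and report any vanished band as below your measured limit.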